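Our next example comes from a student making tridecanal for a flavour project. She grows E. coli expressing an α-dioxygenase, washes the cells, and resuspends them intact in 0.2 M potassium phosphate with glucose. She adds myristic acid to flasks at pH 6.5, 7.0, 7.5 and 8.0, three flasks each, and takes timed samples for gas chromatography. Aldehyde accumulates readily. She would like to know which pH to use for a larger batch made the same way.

You may hesitate at the phosphate, so recall when it causes trouble. A purified α-dioxygenase sits directly in the assay solution, where phosphate or some sulfonate buffers can remove much of its activity and distort its pH curve. For that experiment, you would begin with separate acetate, Tris and glycine buffers and compare rates at equal pH.

Now, where is her enzyme? It is inside intact cells. Whole cells can carry out this conversion in 0.2 M phosphate, probably because they regulate their internal phosphate, and hers are making product readily. Phosphate also buffers her chosen range adequately. She can keep it and analyse the flasks in the ordinary way.

First, she converts peak areas to concentrations using a tridecanal calibration curve, correcting for dilution and extraction recovery. She subtracts anything present at time zero.

Second, she plots concentration against time for each flask and fits the early, straight portion. Dividing that slope by the dry cell concentration gives a specific rate. Millimoles per litre per hour, divided by grams per litre, becomes millimoles per gram per hour.

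Third, she calculates the yield at her intended harvest time. That is moles of aldehyde divided by moles of fatty acid supplied, multiplied by one hundred. For making a batch, this is the number that matters most, since a quick start does not guarantee a good finish.

Fourth, she plots the mean and spread at each pH and picks the best reproducible yield. If neighbouring settings are indistinguishable, she chooses within that range, leaving room for a little drift.

Finally, she runs the larger batch with the same cell density, substrate loading and buffer, keeping it well aerated because the reaction consumes oxygen. She reports her choice as the best external pH for this whole-cell conversion, which is exactly what she set out to find.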